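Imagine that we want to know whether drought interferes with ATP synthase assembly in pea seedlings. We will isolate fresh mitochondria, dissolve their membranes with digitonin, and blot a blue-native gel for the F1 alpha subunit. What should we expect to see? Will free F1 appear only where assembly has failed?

Run equal amounts of one extract on blue-native and high-resolution clear-native gels before you interpret any F1 band. Probe both for alpha, the counterpart of ATP5A, and compare F1 with holoenzyme. Why bother? In some frozen mammalian samples extracted with dodecyl maltoside, blue-native gels show free F1, probably dislodged by Coomassie. For fresh peas in digitonin, that is a possibility to test. Equal proportions direct you to the seedlings or the extraction. A lower proportion on clear-native implicates blue-native conditions, and then you try the full clear-native method first.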